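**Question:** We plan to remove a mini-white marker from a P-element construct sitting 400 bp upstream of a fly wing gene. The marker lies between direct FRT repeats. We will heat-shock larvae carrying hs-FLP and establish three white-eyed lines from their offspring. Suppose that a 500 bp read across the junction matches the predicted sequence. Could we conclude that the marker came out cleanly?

**Best answer:** You would be judging a DNA removal by its junction alone, so ask how the ends get joined. When a cell has to mend a broken chromosome, errors can probably arise some way from the break. That is the suspected reason why lines made with P transposase can look perfect at the insertion site yet carry a tiny indel 1–2 kb away, and why they need kilobases of sequencing against the parent.

That route requires a break handed over to the cell's repair enzymes. Your scheme uses Flp, which cuts and rejoins the strands itself within the FRT sites, with no trimming or new synthesis. The P ends are never cut.

So yes, the predicted junction is the normal evidence of clean removal. Check that it contains a single FRT with the expected sequence on either side, and use the lines.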